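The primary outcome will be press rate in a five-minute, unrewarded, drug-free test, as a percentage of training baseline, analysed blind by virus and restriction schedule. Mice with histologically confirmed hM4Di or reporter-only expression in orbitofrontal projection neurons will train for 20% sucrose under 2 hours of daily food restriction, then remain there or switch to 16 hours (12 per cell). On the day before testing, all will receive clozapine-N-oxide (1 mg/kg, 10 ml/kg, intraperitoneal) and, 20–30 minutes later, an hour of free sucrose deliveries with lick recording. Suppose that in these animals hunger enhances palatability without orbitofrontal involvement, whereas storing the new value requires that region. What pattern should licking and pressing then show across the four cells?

Let's separate the two days. During re-exposure, licking tells us how good the sucrose tastes now. During the unrewarded test, the mouse has nothing to taste, so an increase in pressing should draw on the value it stored the day before. We inhibit the cortex while that value is being stored.

Could CNO itself alter licking or learning? It converts partly to clozapine, so the possibility is real. But every mouse gets the same dose, so a receptor-independent effect would appear in both virus groups and couldn't create a difference between them. To hide our result, it would have to nearly abolish learning in the hungry reporter mice. That is unlikely at 1 mg/kg, and testing drug-free the next day removes acute sedation as an explanation.

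We should also ask whether a task developed largely in rats suits mice. It needs animals that are nearly sated in training and hungry at re-exposure. Two hours without food is mild for a mouse and 16 hours is substantial, so we have that contrast. A small animal could partly fill up on 20% sucrose over an hour, but it would have to do so almost immediately to miss tasting it while hungry. Even a millilitre supplies only about 0.8 kcal against a deficit of roughly several kilocalories. Licking may taper late without removing the learning opportunity.

So we expect more licking, particularly longer bouts, in both 16-hour groups than in either 2-hour group, with no virus effect. Pressing as a percentage of baseline should be elevated only in the 16-hour reporter mice. The 16-hour hM4Di mice should press like the two 2-hour groups, which should resemble each other because they have no new value to store. Those three may fall below 100% because the test is unrewarded. That gives us a restriction effect on licking and a virus-by-restriction interaction on pressing.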